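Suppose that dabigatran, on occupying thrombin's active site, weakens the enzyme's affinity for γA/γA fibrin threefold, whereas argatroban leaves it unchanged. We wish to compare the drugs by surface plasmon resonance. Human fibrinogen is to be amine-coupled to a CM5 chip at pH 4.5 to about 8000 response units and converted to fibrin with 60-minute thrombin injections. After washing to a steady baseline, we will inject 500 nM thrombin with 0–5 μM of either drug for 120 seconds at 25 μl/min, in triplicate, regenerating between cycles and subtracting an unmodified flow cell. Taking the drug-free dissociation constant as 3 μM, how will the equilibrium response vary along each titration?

I first need to know how much thrombin carries drug. Both inhibitors bind with roughly nanomolar to tens-of-nanomolar affinity, well below 500 nM, so they will titrate the enzyme almost stoichiometrically. Their mass adds only about 1% to thrombin's.

Will the reference subtraction really cancel everything else? The protein layer excludes some solvent, whereas the unmodified cell does not, so any DMSO carried in with the drug could leave a dose-dependent residual. From a 10 mM stock, the top dose brings 0.05% DMSO, roughly 60 RU of bulk signal. A mismatch of a few percent leaves only a few RU, against roughly 120 RU of binding if each fibrin molecule offers one accessible site.

I also notice that only the uninhibited thrombin is catalytically active, so it could alter the surface. However, hour-long pretreatments should leave little for two-minute injections to cleave.

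I therefore expect argatroban to give an essentially flat response. Dabigatran will raise the dissociation constant from 3 to 9 μM, lowering occupancy from 0.5/3.5, or 14%, to 0.5/9.5, or 5.3%. Its response should fall almost linearly up to about 0.5 μM drug, then level off by about 1 μM at roughly 37% of the drug-free value.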